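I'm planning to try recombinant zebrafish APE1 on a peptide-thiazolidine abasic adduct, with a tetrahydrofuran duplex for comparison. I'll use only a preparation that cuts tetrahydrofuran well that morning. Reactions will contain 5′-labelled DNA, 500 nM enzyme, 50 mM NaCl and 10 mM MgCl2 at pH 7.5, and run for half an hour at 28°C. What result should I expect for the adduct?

Most people would fear an inactive recombinant protein, but your same-day activity test takes care of that. I'm more interested in your asking a second kind of substrate to work under conditions proven only for the first. A protocol can be ideal for one candidate and well outside another's range, so that the second is undersold. Stem-cell-derived lung cells suffer this when given the fibroblast companions that primary cells need: they lose the very markers being compared.

Here tetrahydrofuran is the well-served candidate. I suspect you'll see little adduct incision, and be tempted to say that the fish enzyme cannot process it. That expectation comes from human APE1, and may not transfer.

The human enzyme barely cuts this adduct in your buffer, even at micromolar concentration. At pH 6.8 with 0.1 mM MgCl2, about 20 nM saturates a reaction with a half-life near 17 minutes. Magnesium is the main factor, though the reason is unknown. Add that buffer, titrate your enzyme from 0.1 to 600 nM in both, and sample to 40 minutes, going longer if cutting is weak. Compare adduct loss with enzyme-free controls, then repeat with a 3′ label. If the fish enzyme cuts directly, you should see a fragment running behind the plain abasic product because it retains the peptide.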